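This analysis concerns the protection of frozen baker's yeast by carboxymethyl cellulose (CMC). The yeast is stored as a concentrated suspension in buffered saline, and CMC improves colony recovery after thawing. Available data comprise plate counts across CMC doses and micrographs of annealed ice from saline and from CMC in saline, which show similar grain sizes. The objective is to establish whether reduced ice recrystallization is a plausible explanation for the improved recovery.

The stored product is dense with yeast, whereas the imaged samples contained none. Because cells can bring out inhibition that an additive does not show alone, the existing micrographs cannot exclude the mechanism. The decision will rest on the complete mixture.

**Groups.** CMC, absent or at its protective dose, will be crossed with washed yeast, absent or present. Both yeast groups will have equal cell counts, so that obstruction by cells is not credited to CMC. Storage density will be the primary condition, with a series on either side.

**Measurement.** Each 6 μL drop will fall about 1.5 m onto a −78 °C slide and be held at −8 °C for 20 minutes. The outcome, G, is the average size of the ten largest crystals per field under polarized light. Each group will have at least three independent replicates.

**Primary comparison.** We will calculate R1 = G(CMC + yeast)/G(yeast) and R0 = G(CMC)/G(saline). Cell-dependent inhibition requires R1 to lie clearly below both one and R0. The difference between ratios will be tested as the CMC-by-yeast interaction in a two-way analysis of variance on log G.

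**Confirmation.** The four mixtures will be brought to 60% sucrose by weight. Portions of 6 μL will be frozen rapidly between slides and photographed at two-minute intervals for 50 minutes at −8 °C. Slower growth in the combination will count as support.

**Interpretation.** Activity confined to the combination will be reported as inhibition in the presence of yeast that may contribute to recovery, without claiming causation. A CMC-plus-lysate control will then probe the role of released cell contents. Inactivity at storage density will weigh strongly against the mechanism. That outcome is quite possible, as the sparse evidence for cell dependence comes from a different polymer and cell type. Interim reports will describe activity with yeast as untested.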